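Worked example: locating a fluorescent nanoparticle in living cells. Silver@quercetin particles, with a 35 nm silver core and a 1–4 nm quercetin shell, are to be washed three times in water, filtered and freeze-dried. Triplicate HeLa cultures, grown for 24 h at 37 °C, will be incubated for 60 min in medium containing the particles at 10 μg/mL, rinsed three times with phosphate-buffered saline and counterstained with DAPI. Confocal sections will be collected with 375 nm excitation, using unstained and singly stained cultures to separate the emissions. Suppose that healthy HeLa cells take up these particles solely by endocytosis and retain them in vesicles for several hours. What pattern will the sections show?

The first thing I'd check is what the silver does to the cells, since dying cells could let particles or dye spread beyond vesicles. At 10 µg/mL there is roughly 90 µM total silver, which would be harmful if it were all ionic. However, the water washes remove dissolved silver, only a small fraction of a coated 35 nm core should dissolve in an hour, and chloride and proteins in the medium bind much of that. To change the picture, many cells would have to lose membrane integrity within about an hour. Toxicity after a day is plausible, but widespread damage this early is unlikely.

The medium could also strip off some quercetin, which crosses membranes and might label places the particles never reach. The shell is roughly 3–12% of the particle mass, so even complete release would give only about 1–4 µM. Partial release is more realistic, free quercetin fluoresces weakly, and any serum albumin will hold much of it outside the cells until the rinses remove it. That might add a faint haze, but it is unlikely to rival particles concentrated in vesicles.

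Freeze-drying and the salt in the medium and rinses can aggregate the particles. Clumps would have to account for most of the material to prevent visible uptake. With a well-redispersed preparation, I'd expect only occasional bright deposits on the cells or glass, which a z-stack will distinguish from internal spots.

You should therefore see discrete fluorescent puncta in the cytoplasm, often more numerous around the nucleus, with little signal between them and none in sections through the nuclear interior. The spots represent endosomes and lysosomes, since individual particles are below the optical resolution. DAPI may stain living nuclei rather weakly, but your singly stained cultures should let you separate it from the particle emission.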